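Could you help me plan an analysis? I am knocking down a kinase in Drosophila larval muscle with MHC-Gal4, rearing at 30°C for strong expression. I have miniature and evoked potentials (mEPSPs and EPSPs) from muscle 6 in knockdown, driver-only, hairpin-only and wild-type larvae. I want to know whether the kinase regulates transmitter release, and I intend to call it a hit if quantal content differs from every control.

Drop that rule, because your controls may be different baselines. At 30°C, a muscle driver alone can shrink minis by over a third and raise quantal content by about half. Blocking that compensation can give wild-type quantal content, so you would discard a real hit.

1. Calculate quantal content per junction as mean EPSP divided by mean mEPSP.
2. Compare driver-only with wild type. Evidence for the offset is limited and does not cover RNAi, so measure yours.
3. Test the knockdown against co-reared heterozygous driver larvae carrying a neutral hairpin. Compare hairpin-only with wild type for leak or insertion effects.
4. Express mini amplitude and quantal content as ratios to the driver control, m and q. If m falls, full compensation predicts q ≈ 1/m. If only q falls, consider both lost compensation and reduced baseline release.
5. Repeat at 25°C and verify knockdown, since heat plus impaired receptors can defeat compensation. Before claiming a homeostatic defect, show that a comparable receptor impairment is compensated under your conditions.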